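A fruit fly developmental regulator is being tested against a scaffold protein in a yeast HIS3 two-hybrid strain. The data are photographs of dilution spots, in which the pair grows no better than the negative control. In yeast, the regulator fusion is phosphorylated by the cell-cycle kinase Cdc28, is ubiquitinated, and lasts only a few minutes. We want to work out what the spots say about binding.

Inhibit the proteasome in the agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for entry, then score against controls after three days at 30°C.

To see why, let prey be synthesized at rate s, degraded with rate constant k and diluted by growth at rate g. Its steady level is P = s/(k + g). Reporter output depends on bound prey, so large k can mimic nonbinding. Blocking Cdc28 lowers k but stops division, eliminating the readout. MG-132 lowers k while permitting colonies. This dose is provisional, so verify by immunoblot that P rises.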